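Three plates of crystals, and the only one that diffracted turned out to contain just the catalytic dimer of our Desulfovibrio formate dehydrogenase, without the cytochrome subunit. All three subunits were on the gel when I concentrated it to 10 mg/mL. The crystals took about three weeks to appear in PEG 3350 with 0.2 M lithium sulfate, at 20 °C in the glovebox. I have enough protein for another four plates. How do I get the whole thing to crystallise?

Most likely the cytochrome came off in the drop and the dimer crystallised because it packs better. Sulfate at 0.2 M adds considerable ionic strength, which can weaken the often electrostatic contacts that cytochromes make. Proteolysis over three weeks at 20 °C comes next, followed by a prep that was already short of cytochrome, since a band on a gel doesn't prove one copy per complex.

Before using more plates, run the old drop's mother liquor, leftover stock and a few washed crystals on a gel with a haem stain. Intact cytochrome in the liquor points to dissociation or exclusion from the lattice, while fragments point to proteolysis. Check the crystals that didn't diffract too, as distinctly red ones may already hold the whole complex and be worth optimising. Also look for unmodelled density and haem iron anomalous peaks in your data, in case the subunit is present but poorly ordered.

Then run a little protein on analytical gel filtration with and without 0.2 M lithium sulfate, following 280 and 410 nm. If the haem separates only in sulfate, you have your cause. If it separates in both, repurify in about 50 mM salt and take fractions with a constant 410/280 ratio. If it's clipped, add an ion exchange step and EDTA-free inhibitors.

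I'd spend the plates like this:

- Use two for low-salt PEG screens across roughly pH 6 to 8, at 10 mg/mL, with 100 to 200 nL drops. Add a 1.5-fold excess of cytochrome if you can get it separately.
- Put one at 4 to 10 °C, if you can keep it anoxic, to slow degradation.
- Hold one back to optimise red hits, seeding from those and harvesting early. Avoid seeds from the dimer crystals, which would favour the same lattice.

If you still get only dimer, save about 50 µg for cryo-EM, with light crosslinking if needed. Your dimer structure will make that map much easier to interpret.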